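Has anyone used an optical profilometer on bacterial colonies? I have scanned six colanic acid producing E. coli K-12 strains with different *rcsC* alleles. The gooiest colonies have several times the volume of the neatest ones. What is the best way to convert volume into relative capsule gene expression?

**Best answer:** No conversion is reliable, however precise the scan. Bulky, gooey colonies can reflect polymer being shed, while a neat colony may keep it anchored and have much higher expression. Evidence is too sparse to assume an inverse relationship either.

Grow the strains in broth matching your plates, and compare *wza* by RT-qPCR in exponential and stationary phases, normalizing to 16S rRNA and your parental strain. Look at the tubes before decanting. Anchored capsule can keep cells from pelleting, so include any cloudy liquid in your extraction.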